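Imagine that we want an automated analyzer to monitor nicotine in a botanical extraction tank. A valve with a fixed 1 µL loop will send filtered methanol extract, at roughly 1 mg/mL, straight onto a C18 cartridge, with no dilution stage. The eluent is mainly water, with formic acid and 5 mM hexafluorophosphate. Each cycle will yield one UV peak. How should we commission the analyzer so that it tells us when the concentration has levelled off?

You may be tempted to dismiss one microlitre as too little solvent to matter. Yet on an ordinary analytical C18 column, this very combination produces misshapen nicotine peaks that differ from one injection to the next. That happens with less than a thousandth of the void volume injected. Whether our cartridge does the same is something we must find out before trusting a trend.

Three things each prevent it on the ordinary column: dissolving the sample in mobile phase, injecting 0.5 µL, or raising the salt to 20 mM. Our hardware fixes the solvent and the volume, so we choose the salt. Begin with 20 mM ammonium hexafluorophosphate in the aqueous component, 5% acetonitrile and 0.1% formic acid throughout, at 25 °C. Retention will lengthen, and more acetonitrile or a warmer column will shorten it.

Now feed the valve your highest methanolic standard repeatedly and superimpose the peaks, looking at outlines as well as areas. Do likewise with an equal load in mobile phase, to see whether the solvent still matters. We commission at 20 mM, and start monitoring once the methanolic peaks are well formed and repeatable.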